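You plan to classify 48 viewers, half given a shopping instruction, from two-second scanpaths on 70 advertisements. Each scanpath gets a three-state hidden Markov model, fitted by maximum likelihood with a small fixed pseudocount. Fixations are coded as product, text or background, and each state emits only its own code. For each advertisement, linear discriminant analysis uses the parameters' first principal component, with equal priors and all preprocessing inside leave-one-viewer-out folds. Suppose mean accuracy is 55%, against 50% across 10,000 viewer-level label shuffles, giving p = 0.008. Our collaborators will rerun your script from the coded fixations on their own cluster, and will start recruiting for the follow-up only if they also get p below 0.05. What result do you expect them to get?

The collaborators will start from the same coded fixations and the same script, so their result can differ only where the computation is random or depends on the machine.

Hidden Markov fitting is the obvious candidate, since random starts can reach different optima or swap state labels, scrambling the parameters passed onward. Here, though, restricting each state to its own code also makes the state sequence observed. Fitting reduces to counting starts and transitions, and each state has a fixed identity. Initialisation has nothing left to decide.

Two seconds yields few fixations, so some states will never be visited. The pseudocount prevents zeros, and it also gives those empty rows a unique value. Its shrinkage lets fixation count leak into the parameters, which could affect what the classifier is detecting, but it will do so identically on both machines.

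The principal component can change sign between numerical libraries, but the discriminant changes with it and predictions stay the same. Tied leading eigenvalues or viewers lying exactly on a boundary could alter an occasional prediction. A handful among 3,360 would barely move the mean. Leaving one viewer out unbalances the training classes, but equal priors address that, and shuffling whole viewers preserves the dependence across advertisements.

That leaves the shuffles themselves. A p of 0.008 means that about 80 of 10,000 matched or exceeded the observed accuracy, with a sampling spread of about nine. Reaching 0.05 would take about 500, far beyond anything a new seed should produce. The modest accuracy matters for whether new viewers would show the effect, but this rerun contains no new viewers.

I expect them to get essentially 55% accuracy and a p near 0.008, most likely between 0.005 and 0.011, and therefore to start recruiting. If the script fixes the shuffle seed, the figures may well match exactly. I am very confident of this, and would send the script as it stands.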